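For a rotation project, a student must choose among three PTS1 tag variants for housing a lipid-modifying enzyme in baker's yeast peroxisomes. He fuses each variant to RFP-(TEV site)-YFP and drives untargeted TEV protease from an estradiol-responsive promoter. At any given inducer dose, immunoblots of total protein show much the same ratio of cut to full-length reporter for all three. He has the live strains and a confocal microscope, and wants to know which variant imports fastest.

**Question 1. Do the blots establish a three-way tie?**

No. Reading the cleaved fraction as k_cut/(k_cut + k_import) requires cutting to stop at import. Because peroxisomes admit folded complexes, a protease holding its substrate can probably be carried in and act there. This explanation is inferred rather than directly observed, but the practical risk is large: variants with matching bands may differ about tenfold in how much reporter enters before being cut.

**Question 2. What should he measure, and how?**

He should measure the location of RFP, the piece that cleavage separates from the tag. Cytosolic RFP records that cutting came first, and peroxisomal RFP records that import came first.

Keeping reporter expression constant, he varies protease about a hundredfold and includes cells lacking it. Confocal images should show YFP in dots under all conditions, and RFP in dots when protease is absent. He compares variants at one shared dose where red signal is measurable both in the dots and around them.

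He identifies peroxisomes by YFP, corrects for background, and finds B, the ratio of peroxisomal to cytosolic mean RFP intensity. The fraction imported before cleavage is f = Bv/(Bv + 1 − v), where v, the share of the cell occupied by peroxisomes, is about 0.0085. For instance, a B of 10 would mean about 8%, and a B of 80 about 40%. The highest f wins, although limited resolution and growth-dependent organelle volume make each value approximate.

**Question 3. How can he verify his choice?**

He can attach each variant to VioE while VioA and VioB remain in the cytosol, then compare prodeoxyviolacein pigment with matched pex5Δ cells at several expression levels. Better sequestration gives less pigment. This works because the substrate enters peroxisomes poorly, whereas many molecules of a few hundred daltons pass readily. Finally, he should try the tag on his lipid enzyme, since residues just before the signal affect import.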